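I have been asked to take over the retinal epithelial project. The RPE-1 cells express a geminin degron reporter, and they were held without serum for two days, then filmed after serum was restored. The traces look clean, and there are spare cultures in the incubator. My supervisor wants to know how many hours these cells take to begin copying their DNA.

I can't simply report the rise, which marks APC/C-Cdh1 inactivation. After starvation, MCF10A cells show detectable replication about an hour later, although the events roughly coincide during continuous cycling. That evidence is narrow, so RPE-1 needs its own offset.

I'll film released and cycling wells, pulse EdU for 10–15 minutes, fix immediately, and bin cells by time since onset. The delay, d, is where median EdU rises and stays above G1 background, and it should be near zero in cycling wells. Then I'll report onset + d − serum addition time.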